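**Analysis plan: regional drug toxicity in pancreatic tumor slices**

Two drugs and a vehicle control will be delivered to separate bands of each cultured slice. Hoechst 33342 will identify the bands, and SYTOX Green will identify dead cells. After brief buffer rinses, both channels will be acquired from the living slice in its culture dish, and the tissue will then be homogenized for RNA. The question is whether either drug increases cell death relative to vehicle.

Both channels will be analyzed directly from the wet images. These dyes lose their selective patterns when labeled tumor slices are fixed, cryosectioned and hydrated, at which point they spread to all nuclei. A delivery map needed from sections must therefore be recorded dry. In this design, every image comes from intact, living tissue, where short rinses leave both patterns readable.

Band centers will be located in the Hoechst channel with the SYTOX Green channel hidden. A region of constant width will be placed on each center, since some sideways diffusion in live tissue makes the band edges a poorer guide. Tears and cut margins will be excluded by the same rule for all treatments.

SYTOX Green-positive nuclei will be counted at a common threshold and imaging depth, then divided by the region's area. The vehicle value will be subtracted from each drug value within the same slice, and these differences will be averaged for each tumor.

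No drying step is required, and acquisition will proceed in buffer as planned.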